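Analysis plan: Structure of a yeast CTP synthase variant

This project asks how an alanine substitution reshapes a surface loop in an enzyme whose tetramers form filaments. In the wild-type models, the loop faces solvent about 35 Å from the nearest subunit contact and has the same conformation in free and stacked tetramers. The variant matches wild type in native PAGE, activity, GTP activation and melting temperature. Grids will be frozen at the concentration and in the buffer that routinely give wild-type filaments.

We will process these data as filaments. Normal gels and activity can conceal a loss of polymerization when a substitution alters an assembly contact and the free building block remains active. That concern extends to residues that support backbone contacts or reorient on assembly, and it grows when thermal stability falls. Such a variant would call for picking free tetramers first.

Here the altered loop is remote from every contact and does not move on stacking. The unchanged melting temperature also gives no hint of a wider disturbance. We therefore have no structural reason to depart from the established workflow.

After motion correction and CTF estimation, we will inspect the micrographs as usual, trace filaments and extract overlapping segments with the wild-type box size. Reference-free classification will remove poor segments. Helical refinement will start from the wild-type rise and twist, with both allowed to vary. We will then refine one tetramer locally, estimate resolution from independent half-maps, and compare the loop density with the wild-type map filtered to the same resolution.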